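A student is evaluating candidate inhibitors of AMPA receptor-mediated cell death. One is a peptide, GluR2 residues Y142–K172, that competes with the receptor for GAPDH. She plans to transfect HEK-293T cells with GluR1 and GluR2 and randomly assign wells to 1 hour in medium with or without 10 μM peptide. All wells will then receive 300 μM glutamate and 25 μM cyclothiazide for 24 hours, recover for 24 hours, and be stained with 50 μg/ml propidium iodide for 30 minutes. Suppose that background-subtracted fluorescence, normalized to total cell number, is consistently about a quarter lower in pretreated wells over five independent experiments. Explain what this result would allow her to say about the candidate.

I first wonder whether the peptide could dim the stain without saving cells. It is applied at 10 μM two days before staining, whereas propidium iodide is about 75 μM. Little peptide should remain after medium changes, and I see no reason for it to sequester dye or mask DNA. Could it improve survival independently of the receptor? That isn't excluded, but a brief exposure to a receptor fragment adds negligible nutrition and is unlikely to cut general death by a quarter.

Next I consider the background treatments. Transfection, cyclothiazide's solvent and any glutamate in the medium can stress cells, while medium changes can remove dead ones. Both randomized groups share these, and normalization accounts for differing cell numbers. Shared background death would tend to dilute the protection.

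I would let her conclude that pretreatment reduces death, measured by propidium iodide uptake, by about 25% in GluR1/GluR2-transfected cells challenged with glutamate and cyclothiazide. That makes the peptide a credible, partially protective candidate. The result fits competition for GAPDH, although establishing that mechanism would take a scrambled peptide, unchallenged wells and evidence that binding is disrupted.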